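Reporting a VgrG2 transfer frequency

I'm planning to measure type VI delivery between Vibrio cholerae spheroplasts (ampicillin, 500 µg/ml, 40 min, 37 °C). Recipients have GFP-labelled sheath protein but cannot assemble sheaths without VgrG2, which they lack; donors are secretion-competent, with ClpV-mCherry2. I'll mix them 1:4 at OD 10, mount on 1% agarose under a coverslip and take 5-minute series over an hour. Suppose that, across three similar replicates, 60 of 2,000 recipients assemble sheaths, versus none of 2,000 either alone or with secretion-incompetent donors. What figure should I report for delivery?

Recipients cannot build sheaths without VgrG2, so each one that does has acquired it from somewhere. The absence of sheaths in recipients alone shows that spontaneous assembly is negligible.

With wall-deficient cells packed this closely, you might wonder whether fusion could supply the protein instead. These spheroplasts retain an outer membrane, so sharing cytoplasm would require two membranes on each cell to merge, which is unlikely on an agarose pad without a fusing agent. Your secretion-incompetent donors face the same treatment and crowding and, provided they still make VgrG2, would rescue recipients by fusion just as well. They gave no positives. Fusion would also carry ClpV-mCherry2 into the green cells, making it visible. It isn't a credible explanation for 60 events.

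The frequency is 60 ÷ 2,000, or 3.0%, with an approximate 95% binomial interval of 2.3–3.8%. Zero in 2,000 puts the upper 95% limit for each control at about 0.15%, twentyfold below your result. Give the three replicate values too, and keep the denominator as recipients scored, since the assay counts cells that received VgrG2 and visibly used it during filming.

Report that 3.0% of recipients (60/2,000, three replicates) showed type VI-dependent VgrG2 delivery, detected as restored sheath assembly, at a 1:4 mixing ratio in 5-minute series over one hour, compared with 0/2,000 in each control.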